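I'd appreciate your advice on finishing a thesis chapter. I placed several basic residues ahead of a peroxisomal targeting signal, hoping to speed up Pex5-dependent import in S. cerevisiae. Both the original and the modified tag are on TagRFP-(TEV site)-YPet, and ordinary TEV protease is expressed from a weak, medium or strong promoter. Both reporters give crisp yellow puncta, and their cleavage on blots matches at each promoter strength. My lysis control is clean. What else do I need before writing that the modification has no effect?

You need to measure where the red fragment is, because your data leave import speed unresolved. Yellow puncta show only that the tag gets there eventually. The blots would settle it if cutting stopped at import, but peroxisomes take in folded proteins with their partners, so TEV probably enters attached to your reporter and cuts it there. A clean lysis control cannot rule that out, and a difference of around tenfold in import before cleavage could be hidden.

TagRFP keeps a record of the order. If it loses the tag first, it is stuck in the cytosol. If it enters first, it stays peroxisomal even when cut.

Start by confirming equal reporter expression. Make sure your promoters span about a hundredfold in protease, and add strains without any. Grow everything in the same medium and image by confocal microscopy. Expect YPet puncta in all strains and punctate TagRFP in those lacking protease.

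Next, choose a single promoter at which both tags give measurable red signal in puncta and cytosol. Segment peroxisomes in the YPet channel. After background subtraction, divide mean red intensity in peroxisomes by that in the cytosol to get B.

Convert this to the fraction imported before cleavage with f = Bv/(Bv + 1 − v). Here v is the peroxisomal fraction of cell volume, for which 0.0085 is a literature estimate. A B of 20, for instance, would correspond to about 15%. The tag with higher f is faster, though the values are rough because peroxisomes approach the resolution limit and v depends on growth.

Then check the ranking another way. Put each tag on VioE, keep VioA and VioB cytosolic, and compare prodeoxyviolacein with matched *pex5Δ* strains at several expression levels. Better sequestration gives less pigment. Be careful about substituting another enzyme, since substrates of several hundred daltons can enter peroxisomes readily.

Finally, test the modification on your real cargo, as neighboring residues matter. In the chapter, describe protease co-import as probable, since none of these measurements demonstrates it directly.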